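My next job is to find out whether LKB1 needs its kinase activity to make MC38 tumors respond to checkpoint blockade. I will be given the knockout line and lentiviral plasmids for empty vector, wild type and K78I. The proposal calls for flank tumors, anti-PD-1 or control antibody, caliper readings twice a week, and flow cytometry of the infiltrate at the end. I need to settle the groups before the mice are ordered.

K78I is reported to keep roughly 10% of LKB1's activity, so a rescue by it cannot tell me that catalysis is dispensable. In this model it restores anti-PD-1 sensitivity and part of the infiltrate without slowing growth. With only the planned groups, I could easily mistake that for a scaffolding function.

I need D194A too. It is inactive and leaves transcription closer to the knockout, whereas K78I leaves it closer to wild type. Its effect on the drug response is not established, so I have to measure that.

I will express all four constructs from EF1a at a multiplicity of infection below 1 and match LKB1 levels. Before implanting, I will blot LKB1 and phospho-SIK alongside wild-type lysate diluted into knockout lysate, and sort out any weak expression or raised phospho-SIK with D194A.

I will score growth, infiltrate and drug response separately. Provided wild type rescues, rescue by both mutants supports kinase independence. Rescue by K78I alone suggests that residual activity is enough, once I confirm that D194A localizes and binds partners normally. I will order mice for eight groups, covering four lines with each antibody.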